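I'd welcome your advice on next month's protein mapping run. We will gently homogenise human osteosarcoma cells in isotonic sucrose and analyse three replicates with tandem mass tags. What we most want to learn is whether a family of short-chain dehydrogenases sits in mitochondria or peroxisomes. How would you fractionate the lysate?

Most people would reach for an 8–18% iodixanol gradient, which gives more resolution overall. Your two organelles remain distinguishable on it but run close, and finely stepped differential centrifugation pulls them further apart in these cells.

After a 200 × g clearing spin, take nine pellets, climbing to 120,000 × g, plus the supernatant. Experience differs across labs, with pelleting then denser iodixanol working well for mouse liver, so blot a practice run. Once mitochondrial and peroxisomal markers consistently part from each other and from endoplasmic reticulum, lysosomal and endosomal markers, label your pellets and supernatant.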